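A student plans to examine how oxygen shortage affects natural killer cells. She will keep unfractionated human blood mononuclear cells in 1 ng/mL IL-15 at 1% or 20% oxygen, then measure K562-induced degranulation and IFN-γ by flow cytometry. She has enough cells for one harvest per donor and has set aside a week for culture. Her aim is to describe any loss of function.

Question 1: What would a week-long culture probably show?

Answer: Degranulation would look equal and IFN-γ higher in hypoxia, apparently because normoxic controls divide and lose cytokine output.

Question 2: What should she do instead?

Answer: She should challenge whole PBMCs on day 3 and report both background-subtracted responses with their hypoxia/normoxia ratio. Enriching NK cells can hide the suppression. Evidence is limited, so she should first pilot both days in a few donors.

Question 3: Would normal degranulation on day 7 establish normal cytotoxicity?

Answer: No. Killing remains impaired then, so she must measure target death directly.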